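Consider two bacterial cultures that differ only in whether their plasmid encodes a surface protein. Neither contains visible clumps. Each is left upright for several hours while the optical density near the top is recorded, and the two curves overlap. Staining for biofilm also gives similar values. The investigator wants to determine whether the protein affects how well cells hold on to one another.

A sinking clump requires both that cells join and that they remain joined. Overlapping curves may reflect a failure of joining alone, and biofilm staining adds a further requirement, surface attachment. To examine remaining joined, we must start with packed cells.

Centrifuge 5 mL of each late exponential culture, adjusted to OD600 0.5, in identical 15 mL tubes (3,200 × g, 5 minutes, 4 °C). Without decanting or resuspending, roll them at 33 rpm at room temperature.

If f(t) is the fraction still in the pellet, the upper liquid reads approximately OD(t) = OD_total × [1 − f(t)]. Cohesion keeps f high and thus reduces the area under the OD curve. Sample at 0, 30, 45, 60, 90 and 120 minutes, sum the trapezoids, and compare areas across at least three independent experiments.

The argument assumes equal OD_total, so verify that by resuspending afterwards. Packing and tube adhesion also influence f, so the area is not a bond strength. Because validation is limited, check that your control releases cells over several readings.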